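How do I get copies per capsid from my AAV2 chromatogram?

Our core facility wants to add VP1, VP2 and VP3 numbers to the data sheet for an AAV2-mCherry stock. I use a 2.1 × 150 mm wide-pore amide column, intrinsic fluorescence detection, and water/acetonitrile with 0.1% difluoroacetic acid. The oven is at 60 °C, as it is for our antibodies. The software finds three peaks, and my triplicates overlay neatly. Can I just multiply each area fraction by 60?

**Best answer:** AAV2's VP1 and VP2 elute close together in amide hydrophilic interaction chromatography, and they separate better when the column is cool. Partitioning into the water-rich surface layer is thought to release heat, so warming weakens retention. At 60 °C, VP1 signal can be integrated as VP2, roughly halving VP1:VP2 and even reversing which looks more abundant. Three peaks, neat overlays and a steady VP3 value do not exclude this.

1. **Bring the column down to 25 °C.** This makes the biggest difference. With flow at 0.1 mL/min, load in 85% acetonitrile, then try a 21-minute ramp from 64.5% to 58.5%. Expect longer retention.
2. Assign the peaks in the order VP3, VP1, VP2. Give any little peak between VP3 and VP1 its own integration window, as it is probably modified VP3.
3. Run your stock at 25, 45 and 60 °C, and select on VP1/VP2 resolution while checking recovery and carryover. Area moving between the two with little change in their sum signals overlap.
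4. Convert areas using copiesᵢ = 60 × (Aᵢ/Wᵢ) / Σ(Aⱼ/Wⱼ), with A for area and W for the number of tryptophans. This approximate correction takes about a fifth off the raw VP1:VP2 ratio. It does nothing for poor separation.
5. Verify with deconvoluted intact mass spectrometry, which distinguishes proteins that coelute. Total the extracted ion areas over each protein's proteoforms and scale the three totals to 60.
6. If you can neither resolve the pair nor check it independently, put a single VP1 plus VP2 figure on the sheet. Never list a VP2 excess from a hot run without repeating it cool.

Label the numbers as estimates, because even mass spectrometric ratios can shift with column temperature. The evidence for 25 °C is slim, lacks a standard of known composition, and says nothing about colder settings. Repeat step 3 whenever you change column or serotype, and don't carry this temperature over to reversed-phase work.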